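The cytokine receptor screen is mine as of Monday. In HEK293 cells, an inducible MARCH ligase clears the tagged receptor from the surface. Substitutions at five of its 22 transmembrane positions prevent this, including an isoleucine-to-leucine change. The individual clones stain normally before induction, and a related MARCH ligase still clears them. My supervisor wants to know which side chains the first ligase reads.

That isoleucine is tempting, but leucine could be disrupting a helix that merely has to be acceptable. Disruption can be specific to one ligase, too. So my first order is a receptor with valine at all 22 positions, leaving the boundary anchors, both juxtamembrane stretches and the cytoplasmic lysines intact. After checking for comparable surface levels, I will induce each ligase and compare clearance with wild type. If the first ligase still clears it, none of the replaced side chains is required, including that isoleucine. If only the related ligase does, I can argue that the native sequence matters.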